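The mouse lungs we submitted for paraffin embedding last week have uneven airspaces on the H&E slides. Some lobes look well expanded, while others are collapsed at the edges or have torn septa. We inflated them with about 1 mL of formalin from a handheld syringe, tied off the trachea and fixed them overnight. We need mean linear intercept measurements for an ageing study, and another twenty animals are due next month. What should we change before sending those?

Switch to gravity inflation at constant pressure. A handheld syringe can tear some regions while underfilling others, and a fixed volume biases an ageing study because older lungs are larger and more compliant.

Set a reservoir of 10% neutral buffered formalin with its surface 25 cm above the lungs. Open the chest without nicking the pleura, tie a 20G cannula into the trachea well above the carina, and clear bubbles from the line. Hold pressure for 20 to 30 minutes, checking that every lobe fills to its edges. A steadily falling reservoir means a leak. Tie off under pressure, then fix fully submerged for 24 hours.

Measure lung volume by fluid displacement before embedding, so you can also estimate alveolar surface area. Ask for deep cassettes to avoid squashing the edges, and process age groups together so shrinkage is comparable. Score systematically sampled fields blind, excluding large airways and vessels.

Try two or three spare mice through to H&E first. If tears persist, ask the core to check the blade and water bath. I'd keep last week's lungs out of the intercept dataset, since even the good regions were inflated at unknown pressure.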